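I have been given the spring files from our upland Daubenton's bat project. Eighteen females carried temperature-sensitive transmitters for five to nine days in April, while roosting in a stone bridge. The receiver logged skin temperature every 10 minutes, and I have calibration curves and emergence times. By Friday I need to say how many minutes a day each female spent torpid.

First I need each bat's normal warm temperature. The reading before emergence is tempting, but in cool weather skin can register cold right up to departure. The mode is no safer, since days of torpor put it among the cold readings. Either would lower my cutoff and hide torpor.

I'll pool each female's valid, calibrated readings across all her days, take the 80th percentile and subtract 3°C. That uses warmth whenever it occurred, provided more than about a fifth of her readings are warm. April females may fall short, so I must plot both values on every trace. A cutoff in the twenties, or a long cold stretch scored as normal, means failure. I'll report those bats' durations as lower bounds.

Two or more consecutive readings below the cutoff make a bout. I'll total bouts from final return to emergence, or midnight to midnight if she stays in, dropping days missing over an hour.

The rule lacks physiological validation, so I'll also try a higher percentile and other margins, and report daily minima.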